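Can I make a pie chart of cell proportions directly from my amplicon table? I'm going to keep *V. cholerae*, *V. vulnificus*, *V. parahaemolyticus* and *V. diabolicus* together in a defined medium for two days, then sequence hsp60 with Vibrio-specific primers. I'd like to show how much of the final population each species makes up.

Those slices would show reads, which distort cell proportions. Cultured *V. cholerae* and *V. vulnificus* each get a little over double their share when present at around 10% of cells. Carrying hsp60 twice might contribute, but nobody has pinned down the cause, so halving isn't a calibration.

Check your own protocol by mixing counted cells in equal and unequal ratios, with replicates, and processing them alongside your samples. Unless that comparison justifies converting to cells, title the chart "Read shares" and footnote those two slices as possibly too large.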